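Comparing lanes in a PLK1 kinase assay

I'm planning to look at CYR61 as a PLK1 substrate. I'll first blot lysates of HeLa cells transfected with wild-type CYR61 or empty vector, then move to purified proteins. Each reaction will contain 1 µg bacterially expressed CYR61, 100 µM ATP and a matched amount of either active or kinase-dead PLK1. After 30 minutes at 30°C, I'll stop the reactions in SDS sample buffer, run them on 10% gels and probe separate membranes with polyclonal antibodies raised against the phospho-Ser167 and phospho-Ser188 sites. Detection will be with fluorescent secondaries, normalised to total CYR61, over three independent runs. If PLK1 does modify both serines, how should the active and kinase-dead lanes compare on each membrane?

Polyclonal phospho-site antibodies often contain some antibody that recognises the unmodified sequence, and with up to a microgram of purified substrate in a lane, that can produce a visible band. Here, though, both reactions contain the same amount of bacterially expressed CYR61, which starts essentially unphosphorylated. Any such binding contributes similarly to both lanes, and the kinase-dead reaction measures it directly. It could shrink the fold difference, but would erase it only if the antibody had almost no preference for the phosphorylated form.

Recognition of another phosphorylated residue would add signal to the active lane. That bears on proving which residues are modified, the job of serine-to-alanine mutants, but it cannot reverse the comparison if both serines really are phosphorylated. ATP is also ample, since 1 µg of CYR61 is roughly 25 pmol, against a few nanomoles of ATP in a typical reaction volume.

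On both the phospho-Ser167 and phospho-Ser188 membranes, expect a clear band at roughly 40 kDa, plus any tag, with active PLK1, and a faint or absent band with kinase-dead PLK1. Total CYR61 should be similar between lanes, so the phospho-to-total ratio should be clearly higher with active kinase in all three runs. Compare lanes within each membrane, because the two antibodies have different affinities and their increases need not be the same size.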